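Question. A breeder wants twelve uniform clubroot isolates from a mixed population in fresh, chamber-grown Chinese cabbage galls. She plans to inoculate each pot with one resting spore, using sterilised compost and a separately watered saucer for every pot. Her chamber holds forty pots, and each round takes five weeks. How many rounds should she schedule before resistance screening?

Model answer. Cross-contamination through drainage is the obvious concern, but the separate saucers deal with that.

The schedule really turns on buying uniformity by starting from one individual. Each attempt then rests on a single chance of survival, whereas a naturally enclosed group of close relatives might offer similar uniformity and many chances. Here the group would be the spores within one root cell. If single spores succeed in under 15% of pots, as is typical, she should expect fewer than six isolates per round, and often three rounds or more.

In canola, one intact cell's thousands of spores establish in roughly four pots out of five or better, and usually give a nearly pure isolate, probably because one genotype predominates. Chinese cabbage is untested, so she should schedule one pilot round and hold another in reserve. She should free cells enzymatically, wash each until no loose spores remain, and release its contents onto three seedlings in one pot. She must also allow time to sequence parent and isolates to at least 40×, admitting to screening only those with about 1% or fewer mixed SNPs.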